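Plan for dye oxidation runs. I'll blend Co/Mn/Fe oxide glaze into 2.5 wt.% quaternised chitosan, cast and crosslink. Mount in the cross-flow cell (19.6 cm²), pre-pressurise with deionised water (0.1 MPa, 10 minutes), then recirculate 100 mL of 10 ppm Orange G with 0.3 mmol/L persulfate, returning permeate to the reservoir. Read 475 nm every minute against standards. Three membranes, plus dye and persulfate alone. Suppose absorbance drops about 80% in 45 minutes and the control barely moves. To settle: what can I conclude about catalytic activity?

Your control shows that persulfate barely bleaches Orange G by itself, but adding the membrane introduces a sorbent as well as a possible catalyst. Quaternised chitosan carries permanent positive charges, and Orange G has two sulfonate groups, so you are pumping an anionic dye through an anion exchanger.

The amounts make this serious. Your reservoir holds 1 mg of dye, about 2.2 µmol, needing 4.4 µmol of positive sites. At a rough estimate, 50 mg of exposed polymer with 1–2 mmol of sites per gram offers 50–100 µmol, over ten times what is needed to bind all of it. The 30 µmol of persulfate will compete, but aromatic sulfonates bind strongly, so I wouldn't expect it to keep the dye off. Pre-pressurising with water leaves that capacity available, and gradual uptake can give a convincing first-order curve on all three membranes.

Simple rejection is much less worrying. Because both streams return to the reservoir, filtration without uptake cannot account for a sustained 80% loss.

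You could therefore conclude that the membrane system removes colour from solution, but you would not yet have shown catalysis. Adsorption probably explains much of the drop and could explain all of it. Run the composite without persulfate, ideally with sulfate at matched ionic strength, and a glaze-free membrane with persulfate. After each run, look for orange staining, quench residual oxidant and extract the membrane with concentrated salt in aqueous alcohol, using the oxidant-free run to check recovery. You could also load a membrane with dye until the feed concentration holds steady before adding persulfate. Catalysis is supported if glaze and persulfate together destroy more dye, counting both solution and membrane, than either does alone, especially if that continues over repeated doses.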